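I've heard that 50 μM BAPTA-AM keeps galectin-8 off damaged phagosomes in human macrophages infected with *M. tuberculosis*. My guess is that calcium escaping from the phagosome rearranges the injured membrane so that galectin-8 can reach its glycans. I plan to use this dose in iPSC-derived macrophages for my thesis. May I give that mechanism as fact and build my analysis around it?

No, offer it as a hypothesis. You can say firmly that this dose eliminates galectin-8 recruitment, while the phagosomes remain damaged and still attract galectin-3. Recruitment needs a fast, local calcium signal, although glycan binding itself needs no calcium. How that signal brings galectin-8 in is unsettled.

Your analysis can stand without the mechanism. Label both galectins in the same cells, and describe galectin-8 as a separate response whose disappearance does not show protection. Accept that galectin-3 overlooks some injured phagosomes, and make it your damage readout for treated and control cells alike.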